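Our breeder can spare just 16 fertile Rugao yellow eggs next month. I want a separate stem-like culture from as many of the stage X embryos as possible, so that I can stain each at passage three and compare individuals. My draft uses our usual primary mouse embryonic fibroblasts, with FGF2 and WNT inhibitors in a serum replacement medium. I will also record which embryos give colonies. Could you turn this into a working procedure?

Obtain STO fibroblasts before those eggs arrive. On primary mouse fibroblasts you should expect colonies from only one or two of your 16 embryos, and combining inhibitors will not rescue the rest. STO should give you colonies from nearly all of them, though what makes it better is unknown.

1. Inactivate STO for two hours in 10 µg/mL mitomycin C, wash the cells, and freeze aliquots.
2. The day before dissection, thaw them into a 24-well plate coated with 0.1% gelatin.
3. Dissociate each area pellucida and seed it into its own well.
4. Feed with avian knockout serum replacement medium plus 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2. Raising FGF2 to 10 or 20 ng/mL makes passaging worse.
5. Look for colonies after two to three days.

Passage three falls comfortably within the roughly six passages these cultures last. Your own fibroblasts would first have to match working STO in a side-by-side test with spare embryos. Since you have none to spare, put all 16 on STO.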